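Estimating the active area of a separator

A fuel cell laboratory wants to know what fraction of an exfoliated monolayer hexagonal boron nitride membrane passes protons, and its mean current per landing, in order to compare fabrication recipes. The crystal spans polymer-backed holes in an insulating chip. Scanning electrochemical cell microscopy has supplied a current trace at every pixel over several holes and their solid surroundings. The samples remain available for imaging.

The usual calculation sets a detection threshold from all pixels over solid substrate. Its flaw is that some may carry real transport. Protons can cross the monolayer and follow the cavity beneath a wrinkle to a hole, probably through trapped water. Against noise of roughly ten femtoamperes, even a few active pixels can greatly widen the blank's spread. The threshold rises, and weakly conducting membrane is counted as inactive.

1. Confirm the layer count. Check that bare polymer conducts strongly and thick boron nitride gives no signal.
2. Reduce each trace to its settled mean, for example the last 100 ms of 500 ms. Use the current between the probe's barrels to verify consistent wetting.
3. Obtain atomic force height and adhesion maps of the polymer-coated sample. Include surrounding holes, since a wrinkle may connect to one outside the current map.
4. Overlay the maps and trace every supported ridge. Label activity that follows a ridge to a hole as probable channel transport, and investigate unconnected activity for leakage or damage.
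5. Build the blank only from flat supported pixels, leaving at least a meniscus width around wrinkles and rims. This choice governs everything that follows. With proton current taken as positive, calculate the blank's mean b and standard deviation s, and choose a threshold such as b + 3s.
6. Divide the number of pixels over holes that exceed the threshold by the total number over holes. This is the active fraction at that probe size. Average I − b over all pixels over holes to obtain the mean current.
7. Plot separate histograms of log current for flat support, supported wrinkles, and the wrinkled, rim and featureless parts of holes. Recipes may differ simply in how much wrinkling they cause.

Report supported channels separately. Observations of them are few, and their range and typical current are unknown, so check each sample instead of applying a fixed correction.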